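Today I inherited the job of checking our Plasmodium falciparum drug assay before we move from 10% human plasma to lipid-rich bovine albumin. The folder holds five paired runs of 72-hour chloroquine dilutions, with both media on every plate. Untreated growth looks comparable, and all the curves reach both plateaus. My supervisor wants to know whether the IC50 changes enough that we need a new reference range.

With fosmidomycin, I would worry about prenols in the medium, because parasites salvage them to offset blocked isoprenoid synthesis. These plates contain chloroquine, which interferes with heme detoxification, and prenols do not bypass that. I need no extraction or rescue controls.

I will fit each curve, calculate IC50(plasma)/IC50(albumin) within each run, and report the geometric mean with its confidence interval. The media could still differ for other reasons, and this ordinary comparison will measure that. Our usual tolerance will decide whether the range needs replacing.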